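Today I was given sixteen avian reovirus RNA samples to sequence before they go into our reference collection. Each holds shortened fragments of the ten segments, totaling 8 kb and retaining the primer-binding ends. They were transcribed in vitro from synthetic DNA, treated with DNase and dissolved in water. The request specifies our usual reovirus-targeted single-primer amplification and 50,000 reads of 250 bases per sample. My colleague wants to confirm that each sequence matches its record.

My first question is whether anything else will compete for these reads. With field isolates from chicken cells, host ribosomal RNA does. It persists through Capto Core 700 cleanup and gets amplified, often leaving only a few percent of reads for the virus. For those samples I would remove rRNA before making cDNA.

These RNAs, however, were made enzymatically from synthetic templates and have never been in a cell. Chicken probes would have nothing to bind, and the extra digestions and cleanup would only cost time and material. The requested procedure is right.

The allocation also looks comfortable. Suppose two-thirds of reads pass filters, and I count only 80% of those as on target to allow for primer artifacts. Reaching 200× takes 200 × 8,000 / (250 × 0.67 × 0.8), or about 12,000 reads. We have four times that.

I will make cDNA, amplify it and prepare the libraries as written. Then I will map the reads to the recorded sequences, look at coverage along each fragment, and report any mismatches.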